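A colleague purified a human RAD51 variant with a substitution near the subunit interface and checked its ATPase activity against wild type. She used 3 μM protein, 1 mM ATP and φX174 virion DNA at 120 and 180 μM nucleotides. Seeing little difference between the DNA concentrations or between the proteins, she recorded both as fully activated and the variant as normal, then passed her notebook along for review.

Matching rates like these can arise because wild-type RAD51 rises to a maximum and then slows as ssDNA increases, sometimes down to the level of a variant nearly half as active. Her two points, at 40 and 60 nucleotides per protomer, cannot establish full activation. She should compare the proteins around 9 μM nucleotides, or 3 per protomer, within a series of 0, 3, 6, 9, 12, 18, 30 and 90 μM. If the variant tops out lower at the same concentration, poor binding is unlikely. If it needs more DNA to peak, she should recheck its concentration and test binding directly.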